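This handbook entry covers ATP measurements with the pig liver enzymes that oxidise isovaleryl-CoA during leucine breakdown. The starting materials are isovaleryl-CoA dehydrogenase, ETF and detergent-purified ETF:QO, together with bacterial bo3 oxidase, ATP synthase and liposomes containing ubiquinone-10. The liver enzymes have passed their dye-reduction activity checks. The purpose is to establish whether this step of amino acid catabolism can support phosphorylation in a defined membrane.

1. Chill 400 µL of liposomes (10 mg/mL) on ice with 0.5% sodium cholate for 10 minutes, so that the bilayer accepts proteins.
2. Add 200 µg ATP synthase, 35 µg bo3 oxidase and then 120 µg ETF:QO. Including ETF:QO now is the critical step. On finished vesicles it passes electrons but can compromise ATP synthesis from about 0.5 µM, although NDH-2 works that way at 1 µM.
3. Incubate in 500 µL for 15 minutes at 4 °C, then desalt cold, because removing cholate lets the membrane seal.
4. Collect the vesicles at 100,000 × g for one hour and resuspend in 200 µL.
5. Compare NDH-2/NADH-driven ATP output with that of vesicles lacking ETF:QO to verify coupling. Also titrate ETF:QO onto those control vesicles, since the threshold rests on limited bacterial evidence and may differ for pig enzyme.
6. Supply ADP, phosphate, magnesium, about 4 µM each of ETF and dehydrogenase, and 5 mM isovaleryl-CoA. Report only gramicidin-sensitive ATP, because the remainder does not depend on a gradient.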